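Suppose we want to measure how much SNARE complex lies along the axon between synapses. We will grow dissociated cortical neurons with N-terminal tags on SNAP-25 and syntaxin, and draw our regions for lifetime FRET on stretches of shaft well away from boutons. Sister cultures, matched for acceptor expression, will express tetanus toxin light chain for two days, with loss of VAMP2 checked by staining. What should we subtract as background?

The usual choice is the toxin-treated sample, and its flaw appears at boutons, which in these neurons keep nearly half their N-terminal FRET after cleavage. Anyone measuring there needs a donor-only zero.

But look at where our regions lie. They are all on shafts, whose signal comes from post-fusion complexes delivered by exocytosis. Block exocytosis for two days and that signal falls to about zero, so treated shafts are a sound blank. We will subtract their mean bound fraction from that of untreated shafts and report the difference.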